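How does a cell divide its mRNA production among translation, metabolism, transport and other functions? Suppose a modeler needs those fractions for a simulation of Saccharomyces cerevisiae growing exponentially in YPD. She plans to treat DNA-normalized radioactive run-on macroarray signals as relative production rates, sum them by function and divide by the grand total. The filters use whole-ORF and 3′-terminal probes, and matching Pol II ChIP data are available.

Direct sums would tilt the budget toward functions with short genes. In this system, run-on signal falls with ORF length more steeply than ChIP signal, even after DNA normalization, and summing preserves that systematic difference.

To derive the adjustment, express each assay's replicate-averaged log2 values as z-scores. A spot's signal depends on its gene, that gene's length L and its probe design. Within one design, write the run-on score as z = R(L) + e, where R is the length trend and e is the gene's own departure. Let C(L) be the ChIP trend. Estimate both by lowess, starting with a 20% span, separately for each design.

The excess trend is R(L) − C(L). It varies with length, so no constant offset between probe classes removes it. Subtracting it gives

z′ = z − [R(L) − C(L)] = C(L) + e.

The gene keeps its departure and inherits ChIP's trend, including any bias in that trend. Its rate becomes 2^(m + s × z′), using the original log2 run-on mean m and standard deviation s.

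Build the simulation's fractions from these rates, and report the uncorrected fractions alongside.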